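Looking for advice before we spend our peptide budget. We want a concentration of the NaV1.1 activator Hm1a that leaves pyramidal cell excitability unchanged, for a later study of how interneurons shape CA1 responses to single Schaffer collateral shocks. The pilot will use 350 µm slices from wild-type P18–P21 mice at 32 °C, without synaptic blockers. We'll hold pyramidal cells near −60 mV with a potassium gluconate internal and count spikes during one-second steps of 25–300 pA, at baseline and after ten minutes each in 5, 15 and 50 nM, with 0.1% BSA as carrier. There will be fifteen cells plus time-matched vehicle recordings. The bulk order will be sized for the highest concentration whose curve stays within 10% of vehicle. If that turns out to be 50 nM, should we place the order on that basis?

Peptide loss to tubing and recording drift could both distort the curve, but BSA and time-matched vehicle address them. Penetration is less certain. Assuming an effective diffusion coefficient of 50 µm²/s, Hm1a reaches a cell 75 µm deep in about two minutes. Ten minutes should suffice, although that estimate omits tissue binding and nothing in the pilot confirms activity. Extra inhibition could conceal direct excitation, but coincidental cancellation across three doses and the whole current range is unlikely.

The stronger concern is that Hm1a also inhibits Kv2 and Kv4 channels. Assuming half inhibition near 300 nM, simple occupancy gives about 2% block at 5 nM, 5% at 15 nM and 14% at 50 nM. Native potency could differ, but nothing stated excludes an appreciable effect at the top dose.

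The steps would recruit Kv2, but could easily miss Kv4 block. At −60 mV much of the A-type current is already inactivated, and the remainder decays within tens of milliseconds, a small part of a one-second step. A single Schaffer collateral EPSP occupies just that brief window, in dendrites where Kv4 density is several times higher than at the soma. Spike counts could therefore stay within 10% while synaptic responses change enough to be misattributed to interneurons.

The order should not rest on that curve alone. Confidence is high that the assay leaves this gap, although an actual effect at 50 nM remains only a risk. Pilot peptide should first be used to compare single-shock EPSPs and spike probability against vehicle, from about −70 mV with GABA receptors blocked and CA3 cut away. A few fast-spiking interneuron recordings should confirm that the same exposure is active. The order can then be sized for the highest concentration that affects interneurons while sparing the isolated pyramidal response.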